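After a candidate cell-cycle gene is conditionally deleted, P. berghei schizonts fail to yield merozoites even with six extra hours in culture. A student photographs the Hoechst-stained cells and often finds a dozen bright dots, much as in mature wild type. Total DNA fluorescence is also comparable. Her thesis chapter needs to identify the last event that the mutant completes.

One chromosome set gives one dot once it has segregated. Two sets separate before their shared nucleus divides, so they give two dots whether or not division follows. A dozen dots may thus occupy only about six nuclei.

It follows that she must estimate nuclei independently. She should count Giemsa nuclear bodies and Hoechst foci from the same culture and time, comparing each with wild type. Preserved foci with reduced Giemsa counts suggest that segregation finished but the final division failed. Because Giemsa can merge close nuclei, proof requires seeing the envelope.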